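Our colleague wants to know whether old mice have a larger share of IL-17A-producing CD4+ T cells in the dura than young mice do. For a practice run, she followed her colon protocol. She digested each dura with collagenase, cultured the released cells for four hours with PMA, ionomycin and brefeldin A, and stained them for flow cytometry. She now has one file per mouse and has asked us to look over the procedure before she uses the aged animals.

She should swap two steps, stimulating each dura whole and digesting it afterwards. Dural cells reportedly survive stimulation much less well once dissociated. A dura has few T cells to spare, so losses make her percentages noisier, and selective death could distort the age comparison.

She should peel the dura in ice-cold PBS and submerge it in RPMI containing 10% serum, 10 mM HEPES, 20 ng/mL PMA, 1 µg/mL ionomycin and brefeldin A. After four hours at 37°C in 5% CO₂, she can digest it for 30 minutes at 37°C with 2.5 mg/mL collagenase D and 125 µg/mL DNase I, then filter, wash and stain.

The survival benefit is one laboratory's unquantified observation, so she should first try both orders on a few matched duras. Alongside viability, she should record cytokine signal above an intact dura given only brefeldin A, and absolute live CD4+ counts, since a viability dye misses cells that have disintegrated. Her colon samples should still be stimulated as suspensions.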